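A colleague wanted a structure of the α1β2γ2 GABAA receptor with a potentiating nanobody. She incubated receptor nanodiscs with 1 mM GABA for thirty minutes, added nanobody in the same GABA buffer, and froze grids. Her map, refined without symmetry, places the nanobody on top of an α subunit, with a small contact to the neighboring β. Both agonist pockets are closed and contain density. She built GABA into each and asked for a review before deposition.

Her reading is sound, and both GABA molecules should stay in the model.

A potentiator gives reason to doubt occupancy when it reaches the receptor while the pockets are still vacant. Because it favors the agonist-bound shape, it may tilt a subunit it touches and shut that subunit's loop C, even from a distant footprint. Agonist arriving later could then be kept out despite a saturating concentration. The evidence for this is limited, but had she started with the nanobody, the pocket capped by the contacted β subunit would have been the one to question.

Here the receptor spent half an hour in GABA before it met the nanobody, and the concentration never dropped. Both pockets had free access to agonist, so the nanobody stabilized a receptor that was already loaded. There is no reason to make another sample.

She should finish with ordinary ligand validation. That means viewing both sites at one contour, confirming that the surrounding side chains are resolved, and checking each ligand's fit and contacts. She can then deposit the doubly occupied complex.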